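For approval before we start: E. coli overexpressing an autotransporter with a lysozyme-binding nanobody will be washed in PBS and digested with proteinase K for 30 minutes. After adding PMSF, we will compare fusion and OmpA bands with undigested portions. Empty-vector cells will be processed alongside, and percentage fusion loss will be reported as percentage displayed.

This draft assumes that processing removes only what it should. Less stable material often goes too, unnoticed beside whatever endures. In antibody mapping, weakly bound fragments possibly detach during purification while tight binders still give a convincing picture.

Here OmpA could endure while internal fusion is digested, exaggerating display. Empty-vector cells cannot reveal damage caused by the fusion. Difficult fusions can leave OmpA about 90% intact while soluble periplasmic SurA nearly halves, so 50% loss may mean no display. Revise before running.

1. Measure SurA in the same mock and digested samples as the fusion.
2. Credit only fusion loss that exceeds SurA loss by more than replicate variation.
3. Confirm by staining unpermeabilised cells, with displayed and periplasmic controls.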